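An ingredient that vastly outnumbers the reactants can disturb them through effects too weak to matter otherwise.

In plant cell wall staining, a salty wash that works for some antibodies leaves others giving dim or erratic labelling, probably because salt loosens their hold on wall sugars. Success with one probe doesn't validate the buffer for another.

In collagen gels, iodixanol is added to reduce light scattering. Mixed in before warming, it prevents fibrils from forming, and the collagen stays liquid. Both additives obstruct the process they were meant to assist.

Exercise

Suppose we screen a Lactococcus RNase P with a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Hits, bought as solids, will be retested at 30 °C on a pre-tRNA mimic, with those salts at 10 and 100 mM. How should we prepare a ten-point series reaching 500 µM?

Solution

High doses bring much carrier with them, and a carrier harmless to one set of partners may impede another. Ordinary 10 mM stocks would supply 5% DMSO, the counterpart of the salt and iodixanol, perhaps leaving too little cleavage to measure inhibition.

Bacterial RNase P can accept 30% DMSO with a minihelix in high magnesium and salt, yet only about 2% in the more native assay. This species may differ, so before dissolving anything, compare initial rates across 0–10% DMSO under follow-up conditions. Keep DMSO if 5% costs no activity. Otherwise, make 50 mM stocks if 1% is tolerated, or try PEG 200, checking solubility and titrating it likewise.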